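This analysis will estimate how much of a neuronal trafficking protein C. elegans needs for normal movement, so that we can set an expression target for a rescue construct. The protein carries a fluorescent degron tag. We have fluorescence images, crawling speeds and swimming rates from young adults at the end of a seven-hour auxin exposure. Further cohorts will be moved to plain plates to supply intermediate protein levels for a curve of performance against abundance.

We will establish timing before fitting any curve. Behaviour can trail protein loss by many hours, so a worm may perform well with almost no protein at removal and badly with more protein a day later. Pooling those points could suggest that the protein is unnecessary or even harmful.

The primary analysis will locate each behaviour's onset under continuous auxin, using exposures from about 1 to 24 hours. Starts will be staggered to equalise age at testing. Only young adults will contribute, because even the order of failure can differ between stages.

We will then compare each onset with the seven-hour pulse. Where onset comes later, normal performance at removal will not count as evidence that the remaining protein is sufficient.

Fluorescence will be followed after every pulse length used, since longer exposures can weaken recovery. Reversibility will be tested with the shortest pulse that produces the relevant defect.

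Depletion time will equal the hours of low protein on auxin plus the hours of low protein afterwards. A behaviour whose onset delay is shorter than this total may worsen on plain plates, even as the other improves.

Both behaviours will be measured at removal and after 24 and 48 hours, whatever their initial scores. Against age-matched controls, each will be classed as unaffected if always normal, recovering if an early deficit shrinks, persistently impaired if it remains, or delayed in onset if a deficit first appears after removal.

Untreated tagged animals with and without TIR1 will be compared for leaky degradation. A baseline deficit may identify a behaviour that tolerates prolonged partial depletion poorly.

Finally, we will estimate requirements separately for each behaviour, using only periods when protein and performance have both settled. If a defect persists while protein recovery is incomplete, we will report the requirement as unresolved, since lasting damage and a need for more protein both remain possible.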